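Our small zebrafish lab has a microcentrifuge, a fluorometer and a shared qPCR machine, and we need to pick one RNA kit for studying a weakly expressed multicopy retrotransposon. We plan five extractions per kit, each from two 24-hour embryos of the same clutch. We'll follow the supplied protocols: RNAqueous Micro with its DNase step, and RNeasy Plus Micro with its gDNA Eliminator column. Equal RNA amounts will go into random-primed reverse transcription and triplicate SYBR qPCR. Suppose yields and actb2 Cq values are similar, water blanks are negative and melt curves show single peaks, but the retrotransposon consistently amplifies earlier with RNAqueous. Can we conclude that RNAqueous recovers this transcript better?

Let's start with what an earlier Cq tells us: more amplifiable template reached the well. We then have to ask whether that template must have been RNA.

With one clutch and five extractions per kit, a consistent difference is unlikely to come from embryo variation or pipetting. Equal input and similar actb2 values argue against a general difference in RNA quality or inhibition. Negative water blanks make contaminated PCR reagents unlikely, and single melt peaks argue against primer dimers. None of these, however, distinguishes cDNA from genomic DNA, which can give the same retrotransposon amplicon with the same melting temperature.

Now we consider the target. It is weakly transcribed but present in many genomic copies, and we generally cannot rely on an intron to exclude those copies. If there were a thousand per genome, just 1% DNA carryover would supply ten templates per cell, enough to rival a rare transcript. The same carryover would be invisible with actb2, whose abundant mRNA swamps its two gene copies. So our reference gene gives us no reassurance here.

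Could we trust the kits to remove the DNA? One uses enzymatic digestion and the other a binding column. Neither is complete, and we have no reason to expect equal residues. We cannot say beforehand which leaves more, but extra DNA in the RNAqueous samples would produce exactly this pattern. A real recovery difference, perhaps for short or nuclear RNAs, remains possible too.

We therefore cannot yet conclude that RNAqueous recovers the transcript better, and choosing it now risks selecting the kit that leaves more DNA. We should run a matched no-reverse-transcriptase control from every extraction with the retrotransposon primers. If those are negative or at least five cycles later, putting DNA at roughly 3% of the signal or less, and the advantage persists, we can favour RNAqueous.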